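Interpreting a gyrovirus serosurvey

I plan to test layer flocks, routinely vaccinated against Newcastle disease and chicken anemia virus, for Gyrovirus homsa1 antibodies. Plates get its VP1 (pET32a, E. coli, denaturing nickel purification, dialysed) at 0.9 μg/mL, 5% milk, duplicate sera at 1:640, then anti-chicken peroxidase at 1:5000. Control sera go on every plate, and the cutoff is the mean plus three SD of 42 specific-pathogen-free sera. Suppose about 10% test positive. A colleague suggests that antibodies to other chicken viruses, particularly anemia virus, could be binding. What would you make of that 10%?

I'll start with my colleague's suggestion. Newcastle disease virus is unrelated, so I see no reason for its antibodies to recognise this VP1. Anemia virus is a fairer candidate because it is also a gyrovirus, and denatured protein could expose conserved linear epitopes. But the two VP1 sequences are substantially diverged, and these flocks are vaccinated, so most birds should carry anemia virus antibodies. If those bound appreciably at 1:640, I'd expect widespread positives, yet nine in ten birds fall below a cutoff set with unexposed chickens. Cross-reaction would have to be confined to the strongest or most unusual responders, which is possible but less likely.

What else is on the plate? The pET32a product normally carries thioredoxin and affinity tags, along with traces of E. coli protein, and commercial layers encounter more E. coli than specific-pathogen-free birds do. That could nudge some sera over the cutoff. Still, with purified antigen at under 1 μg/mL and highly diluted serum, I'd expect it mainly to affect borderline readings. I'd worry if the positives were just a shoulder on the negative distribution, and much less if they stood well clear of it.

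Both possibilities are cheap to check. I'd run a high-titre anemia virus antiserum from specific-pathogen-free birds, expecting it to be negative, and retest the positives against the tag protein purified the same way from empty vector, discounting any that bind it equally well.

So I'd read the 10% as an apparent seroprevalence, most likely reflecting exposure of a minority of birds to Gyrovirus homsa1 or an antigenically very close virus. Vaccine antibodies are an unlikely explanation. I'd report the figure by flock as evidence of past exposure, and use PCR with sequencing in positive flocks if I wanted to confirm the virus's identity and current circulation.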